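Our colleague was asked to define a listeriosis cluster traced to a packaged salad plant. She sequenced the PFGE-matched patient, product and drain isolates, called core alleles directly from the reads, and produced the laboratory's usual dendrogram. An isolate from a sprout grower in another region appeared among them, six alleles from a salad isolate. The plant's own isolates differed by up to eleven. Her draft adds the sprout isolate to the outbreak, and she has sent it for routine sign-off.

The draft does not yet support that addition. Unconnected producers can harbor the same lineage, and an outsider can fall well within an outbreak's range of distances. Our usual dendrogram uses UPGMA, which assumes equal evolutionary rates and may join that outsider before a divergent plant isolate.

She should add assembly-based calling and use the combined calls, ignoring missing loci pairwise. Changing the tree alone is insufficient, because assembly-free core calls can also misplace an isolate. She should then build a neighbor-joining tree with many plant isolates and known unrelated PFGE matches, rooted on an isolate of the same sequence type with another pattern. The question is whether the sprout isolate falls inside the clade of plant isolates and linked patients.

Either answer needs confirmation by whole-genome MLST or SNPs. If it falls outside, she should list the variants separating it from all members. These choices have had little testing, so she must also check that the unrelated controls are excluded. Sign-off should wait for that work and for traceback on any shared supplier.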